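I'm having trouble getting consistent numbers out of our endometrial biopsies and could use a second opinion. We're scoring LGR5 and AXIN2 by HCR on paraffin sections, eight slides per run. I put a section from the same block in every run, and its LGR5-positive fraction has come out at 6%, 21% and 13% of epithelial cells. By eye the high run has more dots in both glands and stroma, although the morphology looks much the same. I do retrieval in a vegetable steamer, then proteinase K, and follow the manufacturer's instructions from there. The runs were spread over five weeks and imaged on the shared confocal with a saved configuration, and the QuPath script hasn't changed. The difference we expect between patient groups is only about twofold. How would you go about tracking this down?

I'd suspect variable pretreatment first, then nonspecific amplification or confocal drift. Extra stromal dots could mean background, so 21% isn't necessarily correct.

1. Reimage all three controls in one session. Convergence implicates the microscope, although fading complicates this. Check whether AXIN2 tracked LGR5, suggesting a run-wide effect.
2. Stain adjacent sections with half, usual and double proteinase K, including no-probe and PPIB controls. Choose conditions where PPIB plateaus and negatives stay clean.
3. The standard 60 nM of each hairpin overnight can add false dots. If no-probe sections show dots, compare 6, 20 and 60 nM overnight, keeping the lowest that preserves LGR5 detection.
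4. Time retrieval from when the buffer reaches 95°C, standardize cooling, and use single-use enzyme aliquots.
5. Cut sections fresh and score matched regions, since stored sections lose signal and LGR5 varies between luminal and glandular epithelium.

Before resuming, get three control runs agreeing within roughly 20% of their mean. Balance patient groups within runs, and report dots per cell, because positivity cutoffs magnify sensitivity shifts.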